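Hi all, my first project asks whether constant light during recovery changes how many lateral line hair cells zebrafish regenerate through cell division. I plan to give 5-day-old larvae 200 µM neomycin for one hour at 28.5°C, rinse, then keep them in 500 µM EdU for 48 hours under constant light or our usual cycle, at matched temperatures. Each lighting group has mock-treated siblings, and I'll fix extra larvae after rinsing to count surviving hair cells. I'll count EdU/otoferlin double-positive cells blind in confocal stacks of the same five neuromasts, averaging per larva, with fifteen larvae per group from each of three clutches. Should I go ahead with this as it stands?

I need the regenerated population to be large relative to anything that could distort it. A five-day neuromast has roughly ten to fifteen hair cells, and an hour in 200 µM neomycin kills most mature ones. A few immature cells will survive, but they are postmitotic and will not take up EdU. Damage precedes the lighting split, so both groups start alike, and the larvae fixed after rinsing will reveal a failed ablation.

Support cell division peaks within about the first day, and much of the replacement is complete by 48 hours, so I expect several double-positive cells per neuromast. Constant light could shift the daily timing of S phase by hours. That would badly bias a short pulse, but continuous labelling covers two whole cycles. The last cells born may not yet express otoferlin, which simply makes this a count of regeneration achieved by 48 hours.

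Ordinary growth will also add labelled hair cells, perhaps a few per neuromast, and light could affect that. This is large enough to matter, but mock-treated siblings under each regime let me separate it from the injury response. Warming by a degree or two could alter division rates, but temperatures are matched. Prolonged EdU can slow proliferation, yet 500 µM is an ordinary bath concentration for larvae, both groups receive it, and it absorbs essentially no visible light, so I see little reason for toxicity to differ between them.

For precision, averaging five neuromasts correctly makes the larva the unit, giving 45 per group. If I assume 30% variation between larvae, the standard error of the lighting difference is about 6%, somewhat more after allowing for the mock groups. Changes of around a quarter should be detectable, and three clutches will show whether they repeat. Blind counting in stacks handles observer bias and overlapping nuclei.

I find no remaining risk likely to create or hide a substantial lighting effect, so I would go ahead as it stands.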